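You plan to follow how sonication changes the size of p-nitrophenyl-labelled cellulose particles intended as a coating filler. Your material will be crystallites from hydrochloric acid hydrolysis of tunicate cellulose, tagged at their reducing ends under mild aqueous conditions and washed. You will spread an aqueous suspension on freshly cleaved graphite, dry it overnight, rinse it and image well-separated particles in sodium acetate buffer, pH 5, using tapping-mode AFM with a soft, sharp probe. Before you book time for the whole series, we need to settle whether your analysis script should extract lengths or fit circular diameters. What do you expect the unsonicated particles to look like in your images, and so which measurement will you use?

Think first about what the acid leaves behind. Tunicate cellulose consists of long, unusually thick and highly crystalline microfibrils. Hydrochloric acid cuts them at accessible, disordered regions, leaving stiff pieces typically around a micrometre or several long and roughly ten to twenty nanometres across. That points towards rods and a length measurement.

For the images to show round objects instead, something would have to reshape those rods or put other material in their place. The label is the first suspect, because aromatic groups can encourage association. Here, though, they occupy only the reducing ends, a tiny fraction of the surface. Mild aqueous tagging should neither dissolve the crystal nor bend it into a ball, and washing should remove most free reagent that might dry into dots.

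Aggregation is a more credible difficulty. Hydrochloric acid leaves little surface charge, so the crystallites can stick together, particularly during drying. They tend to pack side by side or cross one another, however, giving bundles and tangles. Those could inflate some measurements, but you are selecting well-separated particles, which should still be clearly elongated.

Could the imaging disguise their shape? A sharp tip adds perhaps ten or twenty nanometres to lateral dimensions, which matters greatly for width and very little for a micrometre of length. Acetate at pH 5 will not dissolve cellulose or appreciably swell its crystalline core. Rinsing might remove some particles, but overnight drying should leave many lying flat and attached well enough for gentle tapping. Graphite step edges can mimic fibres, although they are usually much lower and lack two distinct ends.

I therefore expect slender, mostly straight rods, with occasional kinks and bundles, and I would write the script to extract end-to-end lengths along each particle's backbone. I am highly confident of the shape, though less certain of the length distribution. Before booking the series, take one unsonicated scan about ten micrometres wide to confirm that whole rods fit within the frame, and use height profiles to exclude obvious bundles and graphite steps.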